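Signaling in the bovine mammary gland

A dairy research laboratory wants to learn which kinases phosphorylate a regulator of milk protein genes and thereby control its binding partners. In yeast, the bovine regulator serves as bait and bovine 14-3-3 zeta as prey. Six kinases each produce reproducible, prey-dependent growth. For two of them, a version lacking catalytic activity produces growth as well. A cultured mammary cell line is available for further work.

The prey is a 14-3-3 protein, and this family binds many kinases. Either of those two hits could therefore join the partners physically, producing growth that obscures its ability to phosphorylate the regulator. Both remain unresolved and should be retained.

For all six, compare mammary cells expressing the regulator plus active kinase, equally expressed inactive kinase or empty vector. Quantify the immunoprecipitated regulator's phosphoprotein-to-total-protein staining ratio, and its bound-to-input ratio on 14-3-3 beads. A kinase qualifies as a candidate when its active form reproducibly increases both ratios over both controls.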